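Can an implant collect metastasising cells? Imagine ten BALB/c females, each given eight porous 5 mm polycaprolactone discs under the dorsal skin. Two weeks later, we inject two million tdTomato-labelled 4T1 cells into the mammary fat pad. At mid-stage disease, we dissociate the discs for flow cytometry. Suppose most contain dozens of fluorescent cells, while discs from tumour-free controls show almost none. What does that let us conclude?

A cytometer registers light in the tdTomato channel, so the first question is what would appear if no tumour cells reached the discs. Implants attract autofluorescent macrophages and can shed debris, but control discs contain both and show almost no events. Tumour-bearing mice do have more myeloid cells, and some could have ingested labelled tumour material. Even a severalfold rise in a near-zero background is unlikely to yield dozens of events, however, and ingested protein is degraded and usually much dimmer than that in expressing cells. Bright, viable single cells are therefore most likely tumour cells, which CD45 exclusion would readily confirm.

The eight discs might also compete for circulating cells. That would require them to remove a substantial share of the circulating pool, whereas small subcutaneous implants receive a tiny fraction of cardiac output, and most tumour cells lodge or die elsewhere. Any competition would also lower the counts, so it could not create a positive result.

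The reasonable conclusion is that these implants collect tumour cells that have spontaneously disseminated from the mammary tumour, in detectable numbers by mid-stage disease. Finding them in most discs, at sites separate from the primary, argues against simple local extension. The result does not yet show that these cells can grow into metastases, that they prefer the discs to other tissues, or that collecting them reduces spread to organs.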